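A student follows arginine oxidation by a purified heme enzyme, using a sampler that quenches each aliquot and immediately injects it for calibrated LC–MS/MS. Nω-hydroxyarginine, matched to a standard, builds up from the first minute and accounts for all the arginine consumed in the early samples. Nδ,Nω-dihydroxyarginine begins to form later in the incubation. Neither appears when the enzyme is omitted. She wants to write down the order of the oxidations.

**1. When can a monohydroxy peak be mistaken for an intermediate?**

This can happen when dihydroxyarginine has already formed and loses a hydroxyl nonenzymatically during incubation or storage.

**2. Could that explain her early Nω signal?**

No. The Nω isomer accumulates before there is any dihydroxy product to decompose, and her samples are measured without waiting. She does not need to age them to interpret that signal.

**3. What order should she assign?**

She should read the time course in the ordinary way and propose arginine → Nω-hydroxyarginine → Nδ,Nω-dihydroxyarginine, with the enzyme acting first at Nω.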